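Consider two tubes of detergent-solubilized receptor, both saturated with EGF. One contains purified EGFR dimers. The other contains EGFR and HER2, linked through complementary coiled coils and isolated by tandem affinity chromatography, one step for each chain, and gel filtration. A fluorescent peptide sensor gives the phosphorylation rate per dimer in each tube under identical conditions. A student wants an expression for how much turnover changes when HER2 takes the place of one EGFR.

Simply dividing the two rates could understate the change, because the second tube may also contain EGFR homodimers. Their ligand-driven association is strong, and perhaps half the dimers can be of this kind despite tethering and double selection. The evidence is too limited to assume that fraction, so we derive it.

Call EGFR A and HER2 B. Suppose there are N dimers, of which a fraction f are AB and the rest AA. They contain fN copies of B and fN + 2(1 − f)N copies of A. The molar ratio is therefore R = (2 − f)/f, giving

f = 2/(R + 1).

Thus the essential extra measurement is R, obtained from the assayed material by calibrated fluorescence or quantitative mass spectrometry. Seeing two gel bands does not supply it.

If each species works independently, their rates add:

k_obs = f × k_AB + (1 − f) × k_AA.

The first tube supplies k_AA, so

k_AB = k_AA + (k_obs − k_AA)/f.

When R = 3, the real difference is twice the apparent one. An uncertainty σ_f contributes |k_obs − k_AA| × σ_f/f² to the error, to be combined with the rate errors.

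These equations are mass balance without experimental validation in this system, so test their premises. Look for drift in R across the peak. Assess competition by two-color fluorescence gel filtration, omitting ligand, tether or both. Compare f with approximate cryo-EM counts of tilted AB and upright AA, made before classes are removed.

Finally, try pushing f toward one. Substituting a flexible linker for EGFR's dimerization arm (precursor 266–281) disrupts AA while preserving HER2 binding and phosphorylation. Substituting HER2's arm (270–285) impairs AB and provides the negative control. Their purification behavior and turnover are unestablished, so determine R again. The derived rate applies to tethered dimers in detergent.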